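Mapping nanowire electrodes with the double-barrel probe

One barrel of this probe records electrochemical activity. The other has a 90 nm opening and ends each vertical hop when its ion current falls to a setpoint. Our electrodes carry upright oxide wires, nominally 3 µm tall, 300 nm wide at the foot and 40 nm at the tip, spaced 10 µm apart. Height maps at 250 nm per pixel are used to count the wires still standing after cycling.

1. Calculate the wall angle from vertical, arctan[(base width − tip width)/(2H)], where H is height. Ours is about 2.5°. Such walls barely obstruct ion current, and the tips fall between pixels, so the probe can reach the floor without registering a standing wire.
2. Incline the probe and its hopping axis to θ ≈ 35° above the electrode. The opening then faces the walls more directly, allowing them to trigger a stop.
3. Set hops above H/sin θ, about 5.2 µm, to clear each wire.
4. Rotate the sample and rescan, because each wire hides a strip H/tan θ long, about 4.3 µm.
5. Correct the slope and calculate height as w sin θ + u cos θ, with w pointing back along the probe and u perpendicular and upward. Uncorrected wires resemble steps.
6. Measure noise on a calibration grid, since tilting can increase it.
7. Before counting, scan a known array, checking it by electron microscopy before and afterward. Evidence for this effect is limited, no critical angle is established, and sideways contact remains possible.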